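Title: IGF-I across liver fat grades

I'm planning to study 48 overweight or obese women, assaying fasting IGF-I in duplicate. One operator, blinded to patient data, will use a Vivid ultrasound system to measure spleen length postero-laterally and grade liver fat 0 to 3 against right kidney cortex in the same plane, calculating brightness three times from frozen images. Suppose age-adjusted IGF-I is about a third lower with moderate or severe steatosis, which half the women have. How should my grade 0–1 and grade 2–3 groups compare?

Liver-to-kidney grading was developed for adults with suspected fatty liver, many of them overweight, so your women are close to its intended population. It relies on a normal renal cortex and on enough sound reaching both organs. A thick abdominal wall weakens the image, but comparing the tissues in one frame at similar depth cancels much of the effect of wall thickness and gain. Kidney disease could brighten the reference and hide fat, though nothing you describe suggests it would be common. With an abdominal probe and consistent settings, the method should suit them.

Probe placement and judgement could still shift grades, and three calculations from frozen images don't capture variation in acquiring them. However, only errors across the boundary between grades 1 and 2 affect your comparison, and ultrasound is better at recognising moderate or severe fat than mild fat. Suppose the true IGF-I means were 150 and 100 ng/mL. Misclassifying 10% of each group would give 145 and 105, a 28% reduction, and even 20% would give 140 and 110, a 21% reduction. Grading would have to approach chance to erase the difference. Spleen length doesn't determine the groups, so its error has no bearing on this comparison.

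You should therefore find clearly lower age-adjusted IGF-I in the grade 2–3 group, at roughly two thirds to three quarters of the grade 0–1 value, with overlap between individuals. With about 24 women per group and an illustrative standard deviation of 40 ng/mL, a gap of 40–50 ng/mL is around three and a half to four standard errors and should be readily detected. That would establish an association with steatosis, while showing it to be independent of adiposity and insulin resistance would require adjusting for them.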